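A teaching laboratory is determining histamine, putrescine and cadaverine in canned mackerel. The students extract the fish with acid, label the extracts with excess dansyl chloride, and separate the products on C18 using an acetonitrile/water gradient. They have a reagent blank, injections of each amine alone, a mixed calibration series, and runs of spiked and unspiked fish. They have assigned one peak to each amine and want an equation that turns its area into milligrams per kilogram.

The equation follows from how an amine becomes a detector signal.

1. Suppose an amine at concentration c is converted into one or more labelled products. If a fraction fᵢ becomes product i, whose response factor is kᵢ, that product has area Aᵢ = kᵢfᵢc.

2. Reading c from one peak assumes that its fraction is the same in standards and samples. If the fraction changes, the answer is multiplied by fᵢ(sample) / fᵢ(standard).

3. Decide whether that assumption is at risk. It is when histamine is labelled with 1-pyrenesulfonyl chloride, which can yield three widely separated, doubly labelled products, one eluting just after cadaverine. In that case, one locates them all with histamine alone, resolves the last from cadaverine and calibrates on the sum of their areas.

4. These students used dansyl chloride. With that reagent in excess, histamine is routinely measured as a single main derivative, as are putrescine and cadaverine. The individual injections already in hand identify those peaks. Thus f is effectively constant and close to one, and the ordinary assignment is right. Adding neighbouring peaks would only count other substances as histamine.

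5. The relation reduces to A = mc + b, where m is the slope and b allows for a small background. Fit this line to the standards for each amine, then calculate c = (A − b) / m for the extract.

6. Check that the slope applies to fish, as in any food analysis. If the spiked series has the same slope as the pure standards, keep the external calibration. Otherwise, plot blank-corrected area against the concentration added before extraction and divide the intercept by the slope. Check recovery with an independent spike.

7. Convert to the original material. For c in mg/L, extract volume V in litres, fish mass w in kilograms and any further dilution factor D, the content is cVD / w in mg/kg, using one peak per amine.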